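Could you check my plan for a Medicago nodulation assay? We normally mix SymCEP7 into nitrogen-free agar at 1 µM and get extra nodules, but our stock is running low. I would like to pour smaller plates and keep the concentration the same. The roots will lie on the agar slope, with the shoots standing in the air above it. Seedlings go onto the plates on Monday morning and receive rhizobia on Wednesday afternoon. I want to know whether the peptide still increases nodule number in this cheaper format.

Keep 1 µM and keep your schedule.

The concentration would need rethinking if you were putting the peptide directly on the shoot. Its receptor, CRA2, acts in the shoot vasculature, and dosing the petioles bypasses the root barrier that seems to hold most applied peptide back. By that route, 1 µM reduces and delays nodulation. In your smaller plates, only the roots touch the agar, so the route is unchanged and your established dose applies.

1. Pour nitrogen-free slopes containing either 1 µM SymCEP7 or the same added volume of water. Use one batch of medium and add the peptide as you normally do.

2. Allocate about 24 similar seedlings at random to each treatment, spread over several plates. Put fewer plants on each small plate so that the roots are not crowded.

3. Transfer them on Monday and inoculate on Wednesday. This gives the 48 hours or so that root-applied peptide needs to reach the vasculature. Use the same bacterial suspension for both groups.

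4. Intermix the plates in the growth cabinet. Check them for drying, since a small volume of agar has less water to spare.

5. Count nodules at 14 days after inoculation, with the treatment labels hidden. Make an earlier count too, so that you can see any difference in pace.

6. Compare peptide with water, allowing for the fact that plants share plates. Report the difference in nodules per plant with a confidence interval.

7. Repeat the experiment with fresh seedlings and inoculum.

You should expect more nodules with peptide, as before. If both groups nodulate poorly, look at moisture, root space and the inoculum. If the usual increase appears in both runs, adopt the smaller plates. This change gives you no reason to spend scarce peptide on a new dilution series.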